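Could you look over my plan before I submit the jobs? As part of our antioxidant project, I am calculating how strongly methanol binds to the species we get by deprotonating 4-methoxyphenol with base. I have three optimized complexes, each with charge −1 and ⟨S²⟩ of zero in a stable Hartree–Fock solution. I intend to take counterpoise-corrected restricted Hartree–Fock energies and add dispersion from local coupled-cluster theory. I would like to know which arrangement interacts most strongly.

Your plan is sound. With a radical, such as the phenoxyl formed by removing a hydrogen atom, I would take the HFLD reference energy from unrestricted Hartree–Fock and reserve restricted orbitals for dispersion. You removed a proton, though, and your stable solutions have every electron paired. Unrestricted calculations would give the same energies, so keep restricted Hartree–Fock (RHF).

For each arrangement, calculate the complex, the phenoxide and methanol in the full complex basis at the complex geometry. Then evaluate ΔE_int = E_RHF(complex) − E_RHF(phenoxide) − E_RHF(methanol) + E_disp, using RHF orbitals for dispersion as well.

Since you are ranking similar arrangements, choose TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Make sure virtual orbital localization succeeds with those diffuse functions, and skip any extrapolation of the pair natural orbital space.

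Finally, run DLPNO-CCSD(T) on the most strongly bound complex. If it agrees and its energy decomposition shows no large nondispersive correlation term, report your ranking. Otherwise, use that method for all three.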